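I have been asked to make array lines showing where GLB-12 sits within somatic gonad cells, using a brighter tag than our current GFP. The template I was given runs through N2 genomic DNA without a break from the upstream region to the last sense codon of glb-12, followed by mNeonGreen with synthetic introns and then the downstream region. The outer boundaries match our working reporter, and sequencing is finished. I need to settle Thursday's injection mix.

First I compare the map with the reporter that established the pattern, to see whether any native DNA has been lost. None has. The flanks match, and an unbroken genomic stretch through the last codon includes every glb-12 intron.

Trouble would arise if a sensor, cDNA or recoded sequence had replaced the gene body. These flanks give somatic gonad expression only with native introns present, whatever synthetic ones the insert carries. I would then co-inject the missing introns as short PCR products at 2–6 ng/µL each. Here those products would merely duplicate what the construct contains, so an ordinary mix will do.

I will amplify and purify the cassette, use the concentration that served for our GFP reporter, and add myo-2p::mCherry at 2.5 ng/µL and our usual carrier. Once I have several transmitting lines, I will image at least ten animals beside the GFP strain. Since arrays are mosaic, I will describe localization only in animals whose somatic gonad is clearly labeled.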